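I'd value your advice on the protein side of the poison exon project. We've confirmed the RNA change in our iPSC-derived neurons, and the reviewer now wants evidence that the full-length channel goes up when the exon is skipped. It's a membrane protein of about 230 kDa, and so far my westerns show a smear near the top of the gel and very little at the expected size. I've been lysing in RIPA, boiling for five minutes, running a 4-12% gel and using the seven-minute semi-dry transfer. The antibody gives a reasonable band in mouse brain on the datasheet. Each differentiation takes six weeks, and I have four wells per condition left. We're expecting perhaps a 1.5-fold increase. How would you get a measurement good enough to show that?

Stop boiling first, because it aggregates large membrane proteins and probably explains your smear. The short transfer is likely losing much of what remains. Optimise on mouse brain and spare neurons before touching those wells.

- Lyse in cold RIPA with protease inhibitors for 30 minutes and clear by spinning. Warm in LDS buffer with 50 mM DTT at 37°C for 30 minutes.
- Run 20 to 30 µg on a 3-8% Tris-acetate gel.
- Wet transfer to 0.45 µm PVDF overnight at 30 V and 4°C, with 10% methanol and 0.025% SDS. Stain the gel afterwards to check.
- Use a dilution series to find the linear range, then quantify by fluorescence against total protein.

Confirm that the antibody recognises the human channel, ideally with knockdown or transfected controls. Glycosylation may put the band above 230 kDa.

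Lyse the wells separately, freeze single-use aliquots and run both conditions together on duplicate blots. Check a neuronal marker too, since differences in maturity could mimic your effect. Four wells can reveal 1.5-fold if variation is around 15%, but I'd start more cultures now, aiming for three independent differentiations.

If the band stays faint, try a crude membrane preparation, or targeted mass spectrometry if the antibody is the limitation.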